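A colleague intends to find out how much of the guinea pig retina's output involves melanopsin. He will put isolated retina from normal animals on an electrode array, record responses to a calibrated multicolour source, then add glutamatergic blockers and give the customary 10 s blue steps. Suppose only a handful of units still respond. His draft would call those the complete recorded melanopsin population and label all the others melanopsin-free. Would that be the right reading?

That result would show which units respond without glutamatergic rod and cone input. It would not show that the others lack melanopsin, because a current too small to alter firing leaves no trace in spikes.

In isolated retina from red-cone mice, this routine can miss about two thirds of putative melanopsin cells, and a drug-free spectral test can pick out a largely different group. Whether those extra units have weak currents of their own or receive the signal indirectly is unresolved. Results also differ between labs. He should treat undercounting in guinea pigs as a possibility and examine it in a few retinas.

1. Design melanopsin-high and melanopsin-low spectra matched for guinea pig cones, both bright enough that rods should saturate transiently. Validate them afresh, because native M-opsin overlaps melanopsin far more than the red-shifted pigment does. The comparison depends on this match.
2. In drug-free medium, interleave ten 10 s presentations of each from darkness, 80 s apart, allowing about half an hour. Accept greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) with no equivalent onset increase.
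3. Starting from the mouse settings, apply 80 µM DNQX and 130 µM DL-AP4. Present ten 10 s, 460 nm steps, 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s. Find peak firing in a 10 s window sliding from onset to 15 s after offset, and accept units exceeding their 10 s pre-step baseline (t-test, p < 0.0025).
4. List units passing either test as putative, in separate groups. Do not require both.
5. Add 60 s steps under blockade, and estimate chance spectral passes by shuffling high and low labels.

Sparse mouse data suggest that about a third of either group could be false. Without melanopsin knockouts, that share and any rod or cone artefacts will be harder to assess, and he should say so.

If the spectra fail validation or spectral-only units do not exceed chance, he should drop that test. If longer steps recover most extras, he should lengthen the steps, and otherwise retain both tests. In every case, he should replace "melanopsin-free" with "no response detected".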